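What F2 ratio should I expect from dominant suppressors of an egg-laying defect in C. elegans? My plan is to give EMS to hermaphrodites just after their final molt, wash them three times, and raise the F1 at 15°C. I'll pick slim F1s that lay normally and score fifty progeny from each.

Any ratio assumes that the mutation was already there in the fertilised egg, and exposure so close to reproduction makes that unsafe. Damaged bases sometimes go through several rounds of copying before causing a permanent error, which then occupies just part of the new animal.

Your F1s could have a corrected egg-laying system and an unchanged germline. Real heterozygotes will give about three-quarters suppressed progeny, but expect most of your candidates to give none, probably because they are mosaics. Scoring more progeny won't recover those alleles.

For an F1 screen, mutagenise at about L2 so that the errors can arise while the parent's germ cells are multiplying. Start from synchronised L1s, and treat when they are around a third of adult length. A pale vulval crescent means they have reached L4, later than you want. Then score the F2 as you intended.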